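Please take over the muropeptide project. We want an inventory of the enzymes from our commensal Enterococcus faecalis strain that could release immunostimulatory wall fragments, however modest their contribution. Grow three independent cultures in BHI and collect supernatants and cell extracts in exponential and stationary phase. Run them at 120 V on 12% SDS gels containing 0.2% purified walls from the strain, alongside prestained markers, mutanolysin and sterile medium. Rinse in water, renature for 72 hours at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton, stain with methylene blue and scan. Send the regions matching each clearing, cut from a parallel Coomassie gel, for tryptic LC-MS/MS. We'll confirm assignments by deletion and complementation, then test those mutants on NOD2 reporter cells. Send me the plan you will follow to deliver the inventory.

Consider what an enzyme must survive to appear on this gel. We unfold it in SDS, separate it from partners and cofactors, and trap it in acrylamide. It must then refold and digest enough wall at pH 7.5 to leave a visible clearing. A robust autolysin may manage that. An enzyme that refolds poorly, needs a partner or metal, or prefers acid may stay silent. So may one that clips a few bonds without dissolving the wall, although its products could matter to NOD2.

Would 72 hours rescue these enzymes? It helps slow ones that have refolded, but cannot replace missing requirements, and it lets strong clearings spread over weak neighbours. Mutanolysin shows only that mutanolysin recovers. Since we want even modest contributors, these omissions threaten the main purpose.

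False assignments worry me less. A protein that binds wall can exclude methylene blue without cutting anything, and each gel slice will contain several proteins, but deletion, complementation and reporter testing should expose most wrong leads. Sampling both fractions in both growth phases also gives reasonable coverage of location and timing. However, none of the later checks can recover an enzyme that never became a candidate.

Which omissions can we reduce? Refolding and missing partners are limits of zymography that I will state in the inventory, but the substrate is our choice. Our normal walls are heavily cross-linked and may hold together after a few cuts. Reasoning only makes that a possibility. It has been observed in experiments with E. faecalis, on limited evidence, that a hydrolase giving no band on parental walls can clear cells of a less cross-linked mutant. I will therefore add gels made from such a derivative of our own strain, since another strain's walls may be digested poorly.

First we will obtain or build the ΔponA ΔpbpF ΔpbpZ mutant and confirm that its muropeptides contain more monomers relative to oligomers. We will harvest it at an OD600 of about 0.3, wash and autoclave the cells, and cast them at 0.2%. We will then load the extracts and about 20 µL of each supernatant, run identically prepared parental-cell gels alongside, and renature for 72 hours. Every clearing will proceed to identification, deletion, complementation and NOD2 testing.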